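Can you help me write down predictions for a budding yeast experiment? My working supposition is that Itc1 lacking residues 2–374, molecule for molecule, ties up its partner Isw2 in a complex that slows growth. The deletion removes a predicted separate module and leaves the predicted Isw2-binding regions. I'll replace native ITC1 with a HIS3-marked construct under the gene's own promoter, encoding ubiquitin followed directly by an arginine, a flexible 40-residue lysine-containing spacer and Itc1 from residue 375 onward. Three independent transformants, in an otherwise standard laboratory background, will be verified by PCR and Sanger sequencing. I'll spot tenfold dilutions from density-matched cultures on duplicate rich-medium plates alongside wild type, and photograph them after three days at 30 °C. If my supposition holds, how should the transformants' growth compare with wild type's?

I'll start with the protein this construct actually makes. Deubiquitinating enzymes cut precisely after ubiquitin's last glycine, during or just after translation, so the product will begin with arginine. That is a strongly destabilizing N-terminal residue, recognised by Ubr1 in ordinary laboratory yeast. The flexible spacer then supplies lysines for ubiquitination and a loose stretch for the proteasome to engage. Together these form a classic N-degron, however well the remaining Itc1 folds.

Would enough survive to slow growth? Such degrons typically give half-lives of roughly minutes, against a doubling time of about 90 minutes. With only the native promoter supplying protein, I'd roughly expect a tenfold or greater fall in abundance. Your supposition requires one truncated Itc1 for each Isw2 tied up, so the harmful complex should fall sharply too. Binding Isw2 is unlikely to shield a degron at the end of a 40-residue spacer, and this pathway can remove a tagged subunit from a complex.

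I also wonder whether losing Itc1 would itself impair growth. These cells should resemble an itc1 null, but losing Isw2–Itc1 function generally has little effect on rich medium at 30 °C. Alpha cells can show abnormal morphology and some impairment from derepressed a-specific genes, so mating type is worth recording, although that is separate from your proposed toxicity.

My prediction is therefore that all three transformants will grow about like wild type even if your supposition is correct, and that result would not count against it. To test the idea, I'd express the truncation from the native promoter with an ordinary starting methionine and no degron, or compare your construct with a matched ubiquitin–methionine version. Your supposition predicts slow growth for the stable version, relieved by deleting ISW2, and near-normal growth for the arginine version. I'd include an itc1 deletion and confirm the difference in protein abundance by immunoblot.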